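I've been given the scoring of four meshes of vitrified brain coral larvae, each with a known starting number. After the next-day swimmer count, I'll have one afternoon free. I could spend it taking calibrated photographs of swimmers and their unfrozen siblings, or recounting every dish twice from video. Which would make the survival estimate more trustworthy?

Repeating a count reduces random error, but it can't tell me whether the objects are still the ones I started with. If a treatment turns one living thing into several, I'll just get the same inflated number more precisely.

Vitrified coral larvae can apparently come apart into pieces that pass for normal small larvae, swimming included. Every recount would accept those, and I'd make the protocol look better than it is.

I'll take the photographs. My one count will include only directional swimmers with a normal shape. Then I'll image about 100 swimmers, without favouring big ones, and 100 untreated siblings of the same age, flattening each drop so it doesn't magnify. Fitted ellipses will give me volumes to compare. If the warmed group has shifted well downward, I'll report my percentage as an upper limit on whole-larva survival, with the ratio of medians next to it.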